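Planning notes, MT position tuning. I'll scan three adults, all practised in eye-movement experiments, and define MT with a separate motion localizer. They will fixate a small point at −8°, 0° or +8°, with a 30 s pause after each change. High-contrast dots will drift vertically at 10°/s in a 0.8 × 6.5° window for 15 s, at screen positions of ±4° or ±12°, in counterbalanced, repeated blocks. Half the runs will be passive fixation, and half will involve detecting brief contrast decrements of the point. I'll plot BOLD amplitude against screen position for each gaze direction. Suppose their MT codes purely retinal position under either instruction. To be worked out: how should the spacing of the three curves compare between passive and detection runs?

Let's write retinal position as screen position minus gaze. A retinal code then shifts the curve 8° along the screen axis for each 8° change in fixation. Our stimuli are also 8° apart, so all three gazes sample the same retinal positions at ±4°.

Now, does actual gaze match between tasks? During passive runs, the eyes might stray toward the dots. That error wouldn't cancel through counterbalancing, because it follows the stimulus. But to halve the spacing, we would need something like 4° of sustained error at the outer fixation points. Practised observers with a visible point typically hold within roughly a degree, and vertical drift mainly encourages vertical following, whereas we are measuring horizontal tuning. That is too small to change our answer.

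Attention differs too. The detection task draws it away from the dots, which may lower responses or alter tuning width. Yet under our premise, those changes act on a function of retinal position at every gaze, so they leave the displacement intact. We should estimate that displacement by aligning matching retinal positions and allowing a separate gain for each task, since each gaze samples a different portion of the curve and raw centroids would be biased.

So we expect the same spacing in passive and detection runs: about 8° between neighbouring curves and 16° between the outer two, shifting with gaze. Their heights may differ between tasks, but within each task the three curves should superimpose when replotted against retinal position.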